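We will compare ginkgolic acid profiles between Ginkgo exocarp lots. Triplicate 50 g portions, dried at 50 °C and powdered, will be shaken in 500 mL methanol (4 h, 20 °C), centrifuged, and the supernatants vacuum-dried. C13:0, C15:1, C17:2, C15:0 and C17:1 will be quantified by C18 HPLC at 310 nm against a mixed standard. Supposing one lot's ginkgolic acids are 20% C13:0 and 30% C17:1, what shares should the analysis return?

The five ginkgolic acids differ in side-chain length and unsaturation, so a single extraction could in principle favour some over others. For that to shift the shares, the methanol would have to approach saturation for one of them, or the powder would have to retain one much more strongly than the rest.

Neither is likely here. Taking a rough content of 5% of dry weight, 50 g of exocarp supplies 2.5 g of ginkgolic acids, or about 5 mg/mL spread across five compounds that all dissolve readily in methanol. They share the same salicylic acid head group and differ by at most four chain carbons, and four hours of shaking a powder in ten volumes of solvent gives each ample opportunity to dissolve. Liquid left in the pellet lowers total recovery, but it has the same composition as the supernatant and leaves the proportions alone.

The analysis should therefore return about 20% C13:0 and 30% C17:1, with C15:1, C17:2 and C15:0 together making up the other 50%. We will convert each peak area to an amount using its own calibration from the mixed standard, divide by the sum of the five, and report the mean and standard deviation of the triplicates. Differences between lots that clearly exceed the replicate scatter will be read as real differences in their ginkgolic acid profiles.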